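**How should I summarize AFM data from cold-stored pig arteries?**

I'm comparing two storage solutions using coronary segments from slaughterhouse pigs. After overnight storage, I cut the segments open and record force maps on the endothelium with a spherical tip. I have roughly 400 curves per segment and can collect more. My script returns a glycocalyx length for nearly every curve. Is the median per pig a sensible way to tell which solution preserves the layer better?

**Best answer**

No, because your script also returns lengths where there is no glycocalyx. Bare cells often get stiffer as you press, which a brush model interprets as a short coat on a stiff cell. A solution that strips patches would seem to thin the layer, even with medians. You need to identify the covered sites first.

Use grids from random positions, and restore any curves you rejected for lacking a modulus plateau, as these may be bare. For new maps, try a 4.5 µm diameter sphere, 3 µm steps and a 0.5 nN limit.

Fit F = (16/9)E√R δ^(3/2), where R is tip radius and δ is indentation, once near contact and once near maximum force. These give the shallow and deep moduli.

Use the deep fit's contact position Z₀ to get separation, h = Z₀ − Z + d + δ, with deflection d and piezo position Z increasing toward the sample. Then fit F = 50k_BT R N^(3/2) L exp(−2πh/L) within 0.2 < h/L < 0.9. Length L and grafting density N are only candidates so far.

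Now comes the essential part. Run a two-component Gaussian mixture on log L and log deep modulus across hundreds of curves, keep the best of many random starts, and assign each curve to its likeliest component. The long, soft group is covered, so keep its L, N and deep modulus. For the short, stiff group, throw away L and N and use the shallow modulus.

For each pig and solution, give the covered fraction, geometric mean covered length and each group's geometric mean cell modulus. Also give effective coverage, which is covered fraction times mean covered-site NL.

This approach rests on limited mouse work without confirmation by staining, so "bare" only means mechanically undetectable. You will always get two clusters, so test yours. Look for patches instead of speckle, covered-site shallow moduli near 0.1–0.5 kPa, and curves switching to bare after partial hyaluronidase digestion while the centers stay similar.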